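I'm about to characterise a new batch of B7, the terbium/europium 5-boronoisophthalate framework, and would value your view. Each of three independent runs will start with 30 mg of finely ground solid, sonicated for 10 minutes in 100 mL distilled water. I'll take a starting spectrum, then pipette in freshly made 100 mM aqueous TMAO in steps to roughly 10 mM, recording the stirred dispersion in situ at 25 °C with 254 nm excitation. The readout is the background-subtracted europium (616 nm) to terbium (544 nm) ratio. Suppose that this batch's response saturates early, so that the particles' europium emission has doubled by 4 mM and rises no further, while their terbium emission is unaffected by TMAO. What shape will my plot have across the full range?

Let's follow the particles from flask to detector. We start at 0.3 mg/mL and add about 11 mL of stock to reach 10 mM, diluting them by 10%. Could that move the ratio? Both metals sit in the same particles, so dilution, or a little material sticking to the glass, lowers both signals together and cancels. Changing turbidity could treat the two wavelengths slightly differently, but hardly enough to rival a doubling.

Next we follow the light. TMAO absorbs negligibly at 254 nm and in the visible, so it removes neither excitation nor emission. At the detector, terbium's weak band near 620 nm can leak into the europium reading. That adds a constant to the ratio, slightly reducing the fold change without altering the shape.

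So we expect a plot that rises to about twice its starting value by 4 mM, then stays flat to 10 mM. The rise may be straight or curved, depending on the binding. Both raw intensities will slip by about 6% between 4 and 10 mM through dilution, but their ratio will hold its plateau, and only the region below 4 mM will be useful for calibration.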